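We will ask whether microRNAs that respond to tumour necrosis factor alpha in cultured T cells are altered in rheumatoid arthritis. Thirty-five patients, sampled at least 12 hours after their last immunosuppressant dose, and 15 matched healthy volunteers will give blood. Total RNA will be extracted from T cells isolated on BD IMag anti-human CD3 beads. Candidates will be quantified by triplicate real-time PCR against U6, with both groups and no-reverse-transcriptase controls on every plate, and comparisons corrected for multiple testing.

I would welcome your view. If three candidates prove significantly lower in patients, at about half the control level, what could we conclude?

I first wonder whether the RNA really represents T cells. Positive CD3 selection typically gives roughly 95% purity, so a million recovered cells might include 50,000 B cells, monocytes and others. To create a twofold difference, those cells would need about twenty times as much of the microRNA per cell, and would have to be present in controls but almost absent in patients. A more realistic purity difference of two percentage points, even with tenfold enrichment, shifts the signal by only about 15%. Carryover is therefore an unlikely explanation for three halved candidates.

Next I compare the 12-hour gap with how long the drugs act. Prednisolone has a plasma half-life of roughly three hours, so most has cleared, although its transcriptional effects last longer. Methotrexate polyglutamates persist within cells for days to weeks, and biologics have half-lives on a similar scale. The gap reduces acute dosing effects, but these remain treated patients. That limits what I can say about cause without undermining the measured difference.

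A halving is also about one PCR cycle, against typical technical scatter of roughly 0.2 cycles, so it is readily measurable. U6 could mimic it only by being twice as abundant in patients, which would pull the whole panel down together. Unchanged other candidates and similar U6 values at equal RNA input would dispose of that concern.

I would conclude that these three TNF-responsive microRNAs are about half as abundant, relative to U6, in circulating T cells from treated rheumatoid arthritis patients as in matched healthy people. That is a sound association and answers your question. It leaves open whether TNF, therapy or a shift in T-cell subsets produces the difference, and sampling untreated patients before and after TNF blockade would be a useful way to pursue that.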